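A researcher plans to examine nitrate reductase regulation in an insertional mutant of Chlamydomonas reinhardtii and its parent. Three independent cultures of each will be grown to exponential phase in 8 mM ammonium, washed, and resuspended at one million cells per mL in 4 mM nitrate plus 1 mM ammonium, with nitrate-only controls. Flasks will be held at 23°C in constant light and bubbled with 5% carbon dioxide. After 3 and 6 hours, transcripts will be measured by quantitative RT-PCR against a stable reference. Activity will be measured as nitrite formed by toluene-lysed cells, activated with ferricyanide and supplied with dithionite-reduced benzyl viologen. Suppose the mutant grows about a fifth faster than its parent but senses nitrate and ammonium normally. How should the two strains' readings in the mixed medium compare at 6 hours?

I first want to know whether both strains will still be seeing ammonium at six hours, since a faster grower could exhaust it and look insensitive. A Chlamydomonas cell holds roughly 3 pg of nitrogen, so doubling a million cells per mL takes about 0.2 mM. With a doubling time near eight hours, the parent would use roughly 0.15 mM in six hours and the mutant about 0.2 mM. Even if I double both estimates, each retains 0.6 mM or more, and they differ by only about 0.1 mM. Consumption would have to be around five times my estimate to exhaust the repressor, so depletion is unlikely to separate them.

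Next I ask whether the assay suits these cells. Viologen assays, familiar from plant and algal extracts, rely on reagents reaching the enzyme and on nitrite accumulating in proportion to its amount. Toluene provides access in Chlamydomonas, and ferricyanide reactivates enzyme that has been reversibly switched off. The reading therefore approximates total enzyme capacity, which should follow expression, and a modest growth difference gives me no reason to expect unequal recovery. It also requires a functional nitrate pathway, which some common laboratory strains lack, but the nitrate-only controls will establish that directly.

I therefore expect the two strains to read about the same in the mixed medium at six hours. Both should have low nitrate reductase transcript levels and low activity relative to their own nitrate-only controls, with a similar degree of repression. Some residual expression is reasonable with 4 mM nitrate present. Faster growth could raise activity per mL slightly through extra biomass, so I would express it per cell or per unit protein at harvest. It should not produce anything resembling escape from ammonium repression.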